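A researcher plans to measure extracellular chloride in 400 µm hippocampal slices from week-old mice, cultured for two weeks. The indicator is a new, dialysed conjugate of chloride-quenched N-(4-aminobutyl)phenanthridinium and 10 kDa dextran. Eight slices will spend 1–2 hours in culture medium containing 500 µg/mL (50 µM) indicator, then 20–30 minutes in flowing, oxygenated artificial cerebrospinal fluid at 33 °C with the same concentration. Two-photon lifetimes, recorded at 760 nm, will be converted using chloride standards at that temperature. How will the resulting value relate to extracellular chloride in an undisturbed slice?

My first question is whether the probe damages what it measures. Free phenanthridinium compounds can enter cells and bind DNA, but this one is tethered to dextran and dialysed. To shift chloride throughout the tissue, it would have to injure many cells within a few hours, which I think unlikely at 50 µM. Its counterions and osmotic contribution are negligible beside roughly 130 mM chloride, and the original cutting injury has had two weeks to heal.

Next I ask what differs between tissue and standards. Temperature is matched, and lifetime is insensitive to dye concentration and light loss with depth. However, other quenchers, matrix binding, endocytosed dye and autofluorescence at 760 nm would not cancel. Additional quenching would read as extra chloride, while shielding would read as less. To matter greatly, these would have to rival quenching by around 100 mM chloride or supply a substantial share of the photons. With most organic anions far less abundant and fresh indicator continually filling the extracellular space, I expect a secondary bias. An unlabelled slice and exclusion of bright intracellular puncta would address the stray signal.

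Could the transfer leave a transient? Chloride crosses a few hundred micrometres of tissue in roughly a minute or two, so 20–30 minutes is ample, and the unchanged indicator concentration prevents washout.

I therefore expect the value to approximate extracellular chloride in an undisturbed cultured slice in that artificial cerebrospinal fluid, within the accuracy of a solution calibration. It need not equal bath chloride, because fixed matrix anions can displace chloride locally.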